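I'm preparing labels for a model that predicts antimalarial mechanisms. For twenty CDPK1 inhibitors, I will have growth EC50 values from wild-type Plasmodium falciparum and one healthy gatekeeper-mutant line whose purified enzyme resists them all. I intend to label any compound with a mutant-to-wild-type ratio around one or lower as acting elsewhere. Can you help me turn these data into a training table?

That rule would train your model on confounded labels. The gatekeeper change roughly halves CDPK1 activity without slowing growth, and leaves parasites as sensitive as before or slightly more so.

Before assigning negatives, compare the enzymes' phosphorylation of a separate substrate per unit of protein. Repeat the curves in two independent mutant clones, with an unrelated drug to detect broad sensitivity changes, and measure CDPK1 inhibition within parasites. Label compounds that stop growth while CDPK1 stays active as acting elsewhere, and leave unresolved compounds out of training.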